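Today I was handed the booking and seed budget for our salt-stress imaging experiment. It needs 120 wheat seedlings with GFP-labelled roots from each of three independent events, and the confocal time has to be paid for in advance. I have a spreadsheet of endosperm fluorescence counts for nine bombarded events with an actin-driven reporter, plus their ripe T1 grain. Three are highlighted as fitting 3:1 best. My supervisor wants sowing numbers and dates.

The booking depends on fluorescent roots, and my spreadsheet only describes endosperm. An embryo can inherit the same inserts and leave them unexpressed, constitutive promoter or not. The highlighted ratios cannot tell me whether that is happening.

I could allow for the usual loss of about a tenth and sow 120/0.9, or 134 positive grains each. That will do for a draft budget, but the figure is thinly supported and may not transfer to ripe grain of our cultivar. Worse, a few events give no bright seedlings at all. If I picked one, a third of the booking would be wasted however much I sowed. So I need a pilot on all nine before paying.

First, I will halve about 60 grains per event, bright and dark alike, score the endosperm, and germinate the embryo halves under the same numbers.

A few days later I will score the roots and sort the pairs into both bright (a), just endosperm (b), just seedling (c), and both dark (d).

Since N positive grains should give N × a/(a+b) usable seedlings, each event's sowing number is 120 × (a+b)/a, with extra for germination and sampling error. Where n positives all match, I will allow for failure up to 3/n, the approximate 95% bound. With 45, that would be about 7%.

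Next I will check endosperm and seedlings separately against 1:1, 3:1 and 15:1, rejecting at chi-square above 3.84 and accepting that all three might fail. Equal ratios would not show that individual grains agree. A 3:1 fit also means only one expressing locus, so I must not write "single copy".

Then I can book, with three verified events and a reserve. Seedlings will enter the experiment on root fluorescence, checked before salt treatment. Dark ones go to PCR to tell silent carriers from nulls, and any line we bulk gets rescored next generation.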